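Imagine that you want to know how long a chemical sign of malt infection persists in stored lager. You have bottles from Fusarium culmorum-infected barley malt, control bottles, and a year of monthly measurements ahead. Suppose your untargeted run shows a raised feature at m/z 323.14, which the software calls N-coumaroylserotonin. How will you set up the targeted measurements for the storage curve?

Start by doubting that name. In small-scale lager from heavily inoculated barley, this feature is a different compound. It elutes apart from authentic N-coumaroylserotonin and gives m/z 131.05 where the standard gives 147.04. Tune on the standard, and you could spend a year missing it. So record MS/MS of your extract, spiked and unspiked, and compare retention and that acyl ion. If both differ in this way, first try 323.1 → 131.05. Its sensitivity and selectivity aren't established, so test it on infected-malt and control bottles, and let that decide whether the storage series starts.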